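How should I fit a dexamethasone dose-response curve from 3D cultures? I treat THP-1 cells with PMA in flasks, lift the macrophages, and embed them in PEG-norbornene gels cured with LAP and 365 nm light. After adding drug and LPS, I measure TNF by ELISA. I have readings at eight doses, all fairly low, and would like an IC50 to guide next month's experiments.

Check survival before fitting anything. Macrophages differentiated on plastic can die after a photopolymerization that monocytes tolerate, so your curve may describe only a few survivors.

Recast with untreated suspension monocytes, then differentiate them inside the gels with 200 nM PMA for 72 hours. Wash at least twice and switch to PMA-free medium before dosing. Fit the IC50 to TNF per viable cell.

Labs report mixed outcomes, so run live/dead staining on a few gels made in each order. That will also indicate whether your existing readings are usable.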